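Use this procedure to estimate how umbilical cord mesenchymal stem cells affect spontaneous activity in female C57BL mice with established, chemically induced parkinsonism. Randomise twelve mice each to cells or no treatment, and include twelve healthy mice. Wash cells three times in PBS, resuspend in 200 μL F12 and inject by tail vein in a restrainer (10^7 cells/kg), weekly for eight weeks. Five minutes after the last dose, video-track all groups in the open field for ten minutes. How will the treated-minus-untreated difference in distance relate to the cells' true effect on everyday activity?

The part I would look at hardest is the five minutes before tracking. Your treated mice will just have been restrained, needled and given 200 μL intravenously, while the untreated mice will have had none of that. Minutes five to fifteen fall within the acute stress response, when grooming, freezing and altered exploration directly affect distance. Eight weekly sessions may bring some habituation, but are unlikely to abolish it. A shift of a few tens of percent is plausible as a rough estimate, and that is as large as the benefit you might hope to see.

The cells could add an acute effect of their own. You are giving about 200,000 per mouse, and most will initially lodge in the lungs. That dose is usually tolerated, so I would rank this below handling, but any transient malaise would coincide with your recording and would not be reproduced by vehicle alone.

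Your difference will therefore combine any lasting benefit with the immediate response to injection. Most likely the treated mice will move less than they otherwise would, so you will underestimate the benefit, possibly seeing none or apparent harm. Stress can also increase locomotion, so you cannot treat the result as a lower bound, and the uninjected healthy group cannot separate these effects. Give both control groups F12 with identical restraint on the same schedule, and test at least 24 to 48 hours after dosing, preferably several days. For everyday activity, add undisturbed home-cage recording that includes the dark phase.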